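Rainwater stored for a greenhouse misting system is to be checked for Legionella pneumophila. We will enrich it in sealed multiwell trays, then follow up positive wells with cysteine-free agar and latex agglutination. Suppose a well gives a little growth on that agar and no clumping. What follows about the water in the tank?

The plate shows that something grows without cysteine. The latex shows that its antibodies found no matching antigen. Inferring absence requires that wells containing L. pneumophila never give both readings, yet in Legiolert-enriched Southern Nevada groundwater some do. Rainwater is untested, so allow for the same here.

The deciding test must therefore depend on neither trait and sample the well's whole population. Keep the result presumptive, pellet 1 mL of fluid from a large positive well, and run mip qPCR or MALDI-MS. Try further positive wells before rejecting, and report the tank positive if any confirms.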